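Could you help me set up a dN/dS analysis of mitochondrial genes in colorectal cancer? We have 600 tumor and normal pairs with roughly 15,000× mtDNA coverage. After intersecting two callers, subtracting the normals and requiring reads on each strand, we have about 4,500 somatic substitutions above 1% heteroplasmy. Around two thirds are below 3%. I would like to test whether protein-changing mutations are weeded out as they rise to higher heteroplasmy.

Real somatic mtDNA mutations are mostly C>T on the heavy strand and T>C on the light strand, which lets you check your low calls before fitting anything. Systematic errors can pass all your filters at any depth. They can appear as excess T>G, and because transversions often change the protein, they could mimic the very selection you hope to detect.

Start with calls above 5% in tumor and below 1% in normal, with both callers agreeing and at least two reads per strand. Drop positions 513–525 and 3105–3109. Plot their spectrum by strand and trinucleotide context, setting aside the control region, where the bias reverses.

Then plot the 1–2%, 2–3% and 3–5% calls, looking for rising T>G and weakening strand bias. Fit dN/dS above 5% unless every bin you add resembles that starting set.

Describe abnormal bins as unresolved, and draw no trend through them. They may still contain real mutations, so if your test depends on that range, first validate a subset with independent, error-corrected libraries.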